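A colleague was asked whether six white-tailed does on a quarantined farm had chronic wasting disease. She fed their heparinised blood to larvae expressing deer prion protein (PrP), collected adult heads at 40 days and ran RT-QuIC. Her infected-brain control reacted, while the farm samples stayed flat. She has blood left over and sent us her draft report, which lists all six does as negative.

Most people would first try a second fly passage to bring up a weak signal, but that does not rescue RT-QuIC for blood. Infected blood can leave heads negative while making PrP flies lose climbing ability and die sooner. Her control validates only brain, so the report should wait.

She should repeat the exposure in PrP and same-driver non-PrP third-instar larvae, adding 250 microlitres of blood diluted 1:100 in buffered saline to their food. She needs buffer controls and identically stored heparinised blood from uninfected and confirmed infected deer. Adults go onto clean food at 25 °C.

For each condition, she should repeatedly test three vials of 15 age-matched, mated females. The score is (N + top − bottom)/(2N), using total flies and fixed-zone counts at a set time after tapping. Each vial yields one slope against age.

Significantly steeper decline than with uninfected blood, confined to PrP flies, is presumptively positive whatever fly RT-QuIC shows. Shorter survival adds support. This rule remains unvalidated, so positives need independent confirmation in the does.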